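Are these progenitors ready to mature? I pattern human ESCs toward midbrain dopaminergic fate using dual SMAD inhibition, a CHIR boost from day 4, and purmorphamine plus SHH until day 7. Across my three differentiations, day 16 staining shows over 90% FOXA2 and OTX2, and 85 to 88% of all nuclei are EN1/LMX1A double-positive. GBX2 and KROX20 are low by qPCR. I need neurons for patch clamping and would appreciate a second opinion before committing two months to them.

Yes, go ahead with your present protocol.

A day 7 stop deserves attention when FOXA2, LMX1A and OTX2 look excellent but EN1 is low or was never measured. Those three markers spread before midbrain identity is complete, and in that situation keeping purmorphamine through patterning can recover many EN1-positive cells. You have already counted EN1 together with LMX1A, however, and it is high in every batch. That fits with your early WNT boost, which can induce EN1 with shorter Hedgehog exposure. You have no shortfall for an extension to correct.

The remaining work is routine.

1. Record the staining and qPCR results for each batch. With both fractions so high, most of your EN1-positive cells must also express OTX2. Together with low GBX2 and KROX20, that argues against anterior hindbrain identity.

2. Freeze some progenitors from each differentiation and test a thaw. This lets you repeat recordings without starting again from pluripotent cells.

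3. Replate the rest on coated coverslips at your established density. Polyornithine and laminin are a common choice, and good attachment matters during long cultures.

4. Switch to your normal maturation medium, typically Neurobasal with B27, BDNF, GDNF, ascorbic acid and a cAMP analog, with DAPT as your protocol specifies. Feed gently so that the neurons do not lift.

5. Stain sister coverslips near the recording date and confirm that TH-positive neurons retain EN1 and FOXA2. TH alone does not establish midbrain identity.

6. Record from all three differentiations at matched ages, and keep track of which batch each neuron came from. Electrical properties change with maturation, and cells from one batch are not independent replicates of the differentiation.

Keep the EN1/LMX1A count in your regular quality checks, particularly when you change cell lines. For these cultures, it supports moving straight to maturation.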